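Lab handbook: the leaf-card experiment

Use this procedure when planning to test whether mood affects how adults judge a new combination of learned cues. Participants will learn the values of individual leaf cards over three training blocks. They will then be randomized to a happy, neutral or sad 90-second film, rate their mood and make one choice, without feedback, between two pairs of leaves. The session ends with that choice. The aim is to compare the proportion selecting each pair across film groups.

1. Use the standard comparison between groups. Mood effects get diluted when adults make compound choices over several blocks without feedback, because repeated clips keep moving ratings while their effect on choices fades. Here the three blocks are training and come before any film. Each person's only test choice follows their only clip, so there is no later, weaker response to average in.

2. Enter one row per participant, containing film group and the pair selected. The training trials teach the card values and are not measurements of the film's effect.

3. Compare mood ratings across groups as the usual manipulation check. This shows whether the films changed reported mood just before the decision.

4. Code happy as 1, neutral as 0 and sad as −1, and fit an ordinary logistic regression of choice on group. One independent response per person needs no participant random effect.

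5. Report the proportions and the group odds ratio with its confidence interval. These directly answer how the films affected the leaf choice.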